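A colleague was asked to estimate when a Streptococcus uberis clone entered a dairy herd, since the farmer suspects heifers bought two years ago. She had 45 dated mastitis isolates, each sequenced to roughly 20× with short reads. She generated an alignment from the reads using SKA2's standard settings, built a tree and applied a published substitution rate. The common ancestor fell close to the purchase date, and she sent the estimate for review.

Reads land on a genome largely at random, so at 20× many real k-mers appear fewer than five times after quality filtering. SKA2 drops these by default, and an alignment requiring sites in most isolates can lose over half its SNPs. With a fixed substitution rate, that makes the ancestor too recent, so the clone may well predate the purchase. She should choose a cutoff from the `ska cov` histograms, probably 3, rerun `ska build` on the reads with that `--min-count`, and redo the alignment and dating. Rescaling the existing date would be guesswork.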